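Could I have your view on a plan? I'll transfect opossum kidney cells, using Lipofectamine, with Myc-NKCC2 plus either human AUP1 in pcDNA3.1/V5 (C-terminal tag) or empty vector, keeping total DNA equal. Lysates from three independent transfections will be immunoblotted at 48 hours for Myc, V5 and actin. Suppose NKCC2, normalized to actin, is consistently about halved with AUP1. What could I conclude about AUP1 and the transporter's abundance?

Let's work out what this comparison relies on. We need the cells to support AUP1's activity, and we need both groups to have a similar opportunity to make NKCC2.

First, we are putting tagged human AUP1 into marsupial cells. AUP1 works with the machinery for endoplasmic reticulum-associated degradation, and its C-terminal region recruits the ubiquitin-conjugating enzyme UBE2G2, so either the species difference or the tag could matter. That machinery is well conserved among mammals, though, and V5 is small. A poor fit would more readily weaken an effect than create a consistent halving. These are also renal epithelial cells, which makes them a reasonable host for the transporter.

Second, actin reports on all the cells, while Myc comes only from the transfected ones. Could the AUP1 plasmid simply reduce delivery or compete for expression capacity? Equal DNA with the matching empty vector largely balances the lipid dose and promoter competition, although it does not match the burden of making a second protein. That burden would have to halve NKCC2 output to explain everything. This can happen with heavy expression, so it limits a claim of specificity. Still, AUP1 is a modestly sized protein, and its known role gives us a direct reason to expect less of a large, slowly folding membrane transporter. A co-transfected reporter, or an unrelated membrane protein in place of AUP1, would show how much is general burden.

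So we can conclude that co-expressing AUP1 lowers steady-state Myc-NKCC2 by about half in these cells at 48 hours, counting both the immature and mature bands. Increased degradation at the endoplasmic reticulum is the likeliest explanation, but this blot does not establish it. We would need a chase with and without proteasome inhibition to show that, and a knockdown to say that endogenous AUP1 normally limits the transporter.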